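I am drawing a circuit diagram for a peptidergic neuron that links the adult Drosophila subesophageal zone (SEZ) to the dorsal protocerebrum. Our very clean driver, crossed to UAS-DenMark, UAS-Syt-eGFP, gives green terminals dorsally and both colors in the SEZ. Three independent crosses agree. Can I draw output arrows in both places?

First cross that reporter stock to flies without Gal4, then stain and image the progeny alongside your brains with identical settings. The reporter can label the SEZ green with unrelated drivers, and neither a clean driver nor repeat crosses protects you, because the reporter is always present. The evidence is thin, so your stock needs its own test.

Add the SEZ arrow only if puncta follow your neuron's branches in single sections and clearly exceed the control signal there. Until then, draw only the dorsal arrow and describe local output as unproven.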